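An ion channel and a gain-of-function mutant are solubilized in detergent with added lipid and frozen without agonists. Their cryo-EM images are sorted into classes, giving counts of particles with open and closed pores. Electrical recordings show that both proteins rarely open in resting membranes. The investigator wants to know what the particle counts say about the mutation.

Each particle reports a state reached in the preparation. In a simple two-state model, let K be the wild-type odds of being open in a resting membrane. The mutation multiplies those odds by M, and the preparation multiplies them by B. The open fractions on the grid are then KB/(1 + KB) and KMB/(1 + KMB).

Both KM and KB can be far below one while KMB exceeds one. Thus a silent mutant and a closed wild-type structure are compatible with a mostly open mutant structure. Reading that fraction as a physiological probability wrongly assumes that B must equal one.

Two steps follow. First, hold B as constant as possible by matching detergent, buffer, support and processing, and interpret the mutant only against that control. Second, expose M by recording both channels under mild stimulation, such as 2 mM ATP at 40 nM free calcium for RyR1. Check that the rankings agree, without expecting equal values.

Limited evidence puts B above one for RyR1 in CHAPS with lipid. For other systems, determine its direction from your own controls.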